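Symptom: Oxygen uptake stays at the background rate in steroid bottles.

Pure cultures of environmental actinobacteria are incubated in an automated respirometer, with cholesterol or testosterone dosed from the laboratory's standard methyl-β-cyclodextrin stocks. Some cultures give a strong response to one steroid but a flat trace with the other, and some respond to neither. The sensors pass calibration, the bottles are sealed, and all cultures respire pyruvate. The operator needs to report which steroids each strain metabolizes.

Possible cause: The dosing formulation may not suit that strain and steroid. A respirometer gives the same flat trace whether cells lack the enzymes or cannot use the compound as supplied. Cyclodextrin serves some pairs, others require tyloxapol, and others need nothing. A clear stock solution or a good trace on a different steroid does not establish that delivery is adequate.

Main remedy: Run every unresponsive pair in the two formulations still untried, namely no carrier and tyloxapol. Do this before investigating induction or gene defects.

1. Check carrier tolerance on pyruvate. Start within 0.05–0.5% for tyloxapol and 0.5–1.5% for cyclodextrin.

2. Load replicate bottles with mineral medium and 0.5–1 mM steroid in each formulation. Prepare these from fresh steroid, since the standard stock would bring cyclodextrin with it.

3. Pair each formulation with its own inoculated, steroid-free bottle and its own uninoculated steroid bottle. Subtract the steroid-free oxygen uptake so that any respiration of the carrier is not credited to the steroid.

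4. Verify the traces chemically. Net growth equals protein with steroid minus protein without steroid. From whole-culture extracts, the fraction removed equals 1 − (culture steroid ÷ uninoculated steroid). Inspect the extracts for products too.

5. If all three formulations fail, repeat them with an added growth substrate. Rely on the extracts here, because respiration of the supplement can mask a small steroid signal.

Reporting: Accept a reproducible positive from any formulation and name that formulation. State whether it represents growth on steroid alone, complete removal without demonstrated growth, or transformation to accumulating products. The first requires both net protein gain and removal in unsupplemented medium. Describe persistent failures as not detected under the conditions tried.

Limits: These requirements are known from a small range of actinobacteria, and their frequency is uncertain. Changing the carrier cannot supply an absent pathway.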